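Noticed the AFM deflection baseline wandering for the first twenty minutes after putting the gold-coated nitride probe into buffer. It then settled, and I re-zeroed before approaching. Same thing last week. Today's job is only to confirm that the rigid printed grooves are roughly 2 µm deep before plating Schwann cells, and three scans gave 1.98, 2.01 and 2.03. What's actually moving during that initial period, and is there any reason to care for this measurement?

Mostly the cantilever itself is bending, and it doesn't matter for this measurement. Gold expands more than silicon nitride, so the lever curls like a bimetallic strip while it equilibrates with the buffer and the laser's heating. Surface stress also changes as the two faces wet and adsorb material from the buffer. The photodiode reads both effects as deflection, even with the tip far from the sample, and twenty minutes of settling is normal for these probes.

Your groove depth comes from the height difference between ridge and floor, measured moments apart along each scan line, so slow drift largely cancels. You also waited and re-zeroed, and 1.98, 2.01 and 2.03 µm agree far more closely than you need. The grooves are about 2 µm deep, so go ahead and plate the Schwann cells.

The drift would matter more for holding a small force on cells or soft gels, where a moving baseline changes the applied load. To shorten the wait next time, bring the buffer to instrument temperature and leave the probe immersed with the laser on while you set up.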